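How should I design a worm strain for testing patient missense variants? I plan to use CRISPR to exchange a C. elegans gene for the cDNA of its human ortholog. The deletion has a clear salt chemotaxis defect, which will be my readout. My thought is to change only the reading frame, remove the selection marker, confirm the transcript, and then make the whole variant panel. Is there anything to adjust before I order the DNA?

I would change the layout. A human cDNA between the native promoter and native 3′ UTR can pass sequencing and RT-PCR yet leave the animals looking null, even though a single copy can rescue in a different construct. You could wrongly decide that function is not conserved. PTEN at daf-18 is the known case, and these steps use its working design.

1. Assemble native promoter, GFP::T2A, in-frame human coding sequence with a stop codon, and unc-54 3′ UTR. Follow it with a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. Copying this whole arrangement is the most important step.

2. Cut just after the start codon, with roughly 500 bp homology arms flanking the worm reading frame. Keep the cassette. Expression begins on integration, and the marker helps in crosses.

3. Use the same guide and arms, without the human gene, to make a matched null.

4. Before making variants, run the reference human strain, wild type and null on one day. Let a gradient form overnight from a 50 mM NaCl plug, then give 100–200 adults per plate 40 minutes. Calculate (A−B)/(A+B), with A counted in the salt zone and B in the control zone. Plates are your replicates. Partial rescue is usable if its distance from the null comfortably exceeds plate scatter.

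5. If nothing rescues, overexpress the cDNA in the relevant tissue from an extrachromosomal array. Success there suggests that the knock-in's expression needs more work.

6. Build variants in the identical working layout and compare them with the reference human strain. Include an inactive control, equivalent to PTEN-G129E, which should look null.

This advice rests on one gene. Inadequate protein is an unproven explanation, and codon optimization and added introns are untested alternatives here. Avoid this design if native 3′ UTR regulation is essential or under study. If the human protein cannot work with worm partners, edit conserved residues in the worm gene.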